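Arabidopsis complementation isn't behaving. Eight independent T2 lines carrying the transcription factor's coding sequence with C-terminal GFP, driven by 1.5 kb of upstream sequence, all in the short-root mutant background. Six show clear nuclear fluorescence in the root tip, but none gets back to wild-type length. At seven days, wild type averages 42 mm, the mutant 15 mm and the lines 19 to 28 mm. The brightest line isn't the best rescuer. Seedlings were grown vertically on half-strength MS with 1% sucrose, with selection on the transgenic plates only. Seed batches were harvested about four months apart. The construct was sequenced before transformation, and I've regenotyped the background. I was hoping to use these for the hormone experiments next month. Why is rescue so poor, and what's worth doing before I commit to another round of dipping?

The construct probably rescues only partly, but your comparison may exaggerate the shortfall, so I'd repeat it before dipping. Only the transgenics were on selection, which can shorten roots even in resistant seedlings. The T2s also mix hemizygotes and homozygotes, and seed age can shift germination enough to matter at seven days.

Sow everything without selection, with wild type and mutant on each plate, after three days of stratification. Mark root tips on days four and seven to measure growth independently of germination time. Score about 40 seedlings per line individually for GFP or by PCR, using their nontransgenic siblings as seed-matched controls. If the positives approach wild-type growth, you just need homozygous T3s.

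If rescue stays poor, my first suspect is the C-terminal GFP, which can impair a transcription factor while leaving it nuclear. Close behind is missing regulatory sequence, since 1.5 kb plus the coding sequence omits introns and distant or downstream elements. Compare your fluorescence with the known expression pattern, cell layer by cell layer. The wrong pattern points to the promoter, while the right one implicates the tag, especially if this protein must move between cells. Brightness needn't track rescue, because expression in the wrong cells or at excessive levels can itself inhibit growth. If the allele has never been complemented, also consider a second mutation or a dominant effect, which a backcross and an allelism test would help resolve.

Start cloning and sow mutant plants now as insurance. I'd use a genomic fragment with about 3 kb upstream, the introns and 1 kb downstream, and dip untagged, N-terminally tagged and C-terminally tagged versions together. A seed fluorescence marker avoids selection plates altogether.

New lines won't be ready next month. Grow on your best two or three now, bulking the controls alongside, and use GFP-scored T2s for pilot hormone experiments only if the retest shows convincing rescue.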